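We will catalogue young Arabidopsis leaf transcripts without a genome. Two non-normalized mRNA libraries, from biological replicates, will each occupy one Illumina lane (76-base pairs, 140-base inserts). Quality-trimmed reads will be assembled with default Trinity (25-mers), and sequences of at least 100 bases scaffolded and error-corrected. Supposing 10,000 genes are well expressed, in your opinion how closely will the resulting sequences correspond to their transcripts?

Most well-expressed genes should be represented by accurate sequences, often spanning all or most of the coding region. Chimeras between related genes are possible, but a false join generally needs an identical stretch of about 24 bases, plus reads supporting that path. Most Arabidopsis duplicates have diverged enough for 76-base pairs to separate them. Misjoins should affect a small minority, chiefly recent duplicates and neighbours with overlapping transcripts. Two lanes provide ample depth to correct random errors, and an inbred line has little allelic variation. Expect some clipped ends, fragments and alternative isoforms, so sequences will outnumber genes, but the catalogue should be largely faithful for these 10,000.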